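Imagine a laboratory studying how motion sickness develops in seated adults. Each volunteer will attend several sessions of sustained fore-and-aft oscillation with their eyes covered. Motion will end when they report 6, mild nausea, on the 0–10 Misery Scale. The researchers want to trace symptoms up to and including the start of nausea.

1. Does this endpoint prevent vomiting?

No. Over several sessions, about a quarter of volunteers retch or vomit at least once within 30 seconds of reporting 6.

2. What could the researchers try first to avoid that?

They could stop at 4 or 5, or sooner upon a yes to a direct nausea question. The benefit is unconfirmed, and stopping earlier sacrifices nausea data.

3. What should this laboratory choose?

It needs nausea data, so it should keep 6, disclose vomiting during consent, and have bags and cleaning supplies ready.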